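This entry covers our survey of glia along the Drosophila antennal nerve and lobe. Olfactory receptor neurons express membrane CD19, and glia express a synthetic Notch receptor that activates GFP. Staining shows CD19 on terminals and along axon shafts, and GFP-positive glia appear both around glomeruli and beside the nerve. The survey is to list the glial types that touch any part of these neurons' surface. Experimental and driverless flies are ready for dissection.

Keep the membrane CD19 construct and score glia labeled above background as contacting cells.

Extra validation is needed when reporter expression is taken to mean a synapse. Even neurexin fusions enriched at active zones can label non-partners, probably through nonsynaptic contacts, so synaptic work starts with synaptobrevin or syndecan fusions and tests them against known non-partners. This survey counts contact anywhere on the neuron. A glial cell activated by an axon shaft is a correct result, and restricting ligand to synapses could hide it.

1. Raise experimental and driverless flies together and dissect them at the same age. Reporter accumulates over time, so unequal ages would distort the comparison.
2. Check that CD19 is confined to the intended neurons and covers their axons. Another ligand source would make it unclear which cells the glia had touched.
3. Stain for the tagged receptor in each glial type. A cell with little receptor may remain dark despite extensive contact.
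4. Image both genotypes with identical settings, including the nerve. Set the scoring threshold from the driverless flies, because the receptor can have some activity without ligand.
5. Identify labeled glia by position, shape and cell-type markers. Include those along the shafts, since they belong in the survey as much as those near terminals.
6. Report the fraction of hemispheres containing each labeled type, alongside the control fraction. This separates consistent contacts from occasional ones.
7. Describe the result as contact during the period of expression. Reporter can persist after cells separate, and it does not identify a synapse.

Experience with these constructs is mixed across labs, so check in a few specimens that labeled glial processes really lie against CD19-positive membrane. No change of targeting domain is needed.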